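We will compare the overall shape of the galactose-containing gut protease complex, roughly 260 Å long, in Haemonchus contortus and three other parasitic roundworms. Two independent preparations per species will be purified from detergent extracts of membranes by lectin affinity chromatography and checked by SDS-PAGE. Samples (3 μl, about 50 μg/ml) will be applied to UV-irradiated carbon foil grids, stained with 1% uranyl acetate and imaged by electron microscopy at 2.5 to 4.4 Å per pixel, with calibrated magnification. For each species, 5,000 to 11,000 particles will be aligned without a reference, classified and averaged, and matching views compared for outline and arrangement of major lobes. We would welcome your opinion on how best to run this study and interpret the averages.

Particles adsorbed to carbon and dried in uranyl acetate tend to flatten and to settle on a favoured face, which raises the question of whether the averages will show the true architecture. That would matter for measuring thickness, cavity volume or small hinge angles. Here, however, the comparison concerns the outline and major lobes of a 260 Å complex. Uranyl acetate fixes proteins rapidly and usually preserves features at roughly 20 to 30 Å, and flattening acts mainly perpendicular to the grid, so it is unlikely to change the number or order of lobes seen in projection. All four species also receive the same treatment. Negative staining is well suited to this question.

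The study can proceed as designed. The particle numbers should support a few dozen well-populated classes per species, and even the coarsest pixel size samples the available detail adequately. The applicants should collect images from areas of similar stain depth, rescale them to a common pixel size, and use the same box size, filtering and classification settings throughout. Each preparation should be processed separately before pooling, with the number of particles in each class reported.

Matching views that show the same outline and lobe arrangement would support a conserved overall architecture. An extra, missing or repositioned lobe that recurs in both preparations of one species, and clearly exceeds the variation between preparations, can reasonably be read as a structural difference.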